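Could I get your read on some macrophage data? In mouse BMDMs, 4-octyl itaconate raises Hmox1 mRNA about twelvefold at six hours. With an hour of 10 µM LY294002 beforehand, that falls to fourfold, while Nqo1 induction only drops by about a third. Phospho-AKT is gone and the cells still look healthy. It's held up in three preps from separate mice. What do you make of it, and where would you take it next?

The effect looks real, but I wouldn't call it PI3K dependence yet. Hmox1 falling much further than Nqo1 suggests an input specific to Hmox1, such as BACH1 derepression, more than a general loss of NRF2. LY294002 also inhibits mTOR, CK2 and BET proteins, and losing phospho-AKT doesn't exclude those.

Next I'd compare it with 0.5 to 1 µM pictilisib, 1 µM MK-2206 and 250 nM Torin 1, including inhibitor-only controls. If pictilisib reproduces the drop, PI3K is likely, and the other two test AKT and mTOR. If none does, try JQ1 and CX-4945.

Blot nuclear NRF2 and BACH1 at two to four hours, and add Gclm and a qPCR time course, since Nqo1 rises more slowly and six hours may understate its dependence.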